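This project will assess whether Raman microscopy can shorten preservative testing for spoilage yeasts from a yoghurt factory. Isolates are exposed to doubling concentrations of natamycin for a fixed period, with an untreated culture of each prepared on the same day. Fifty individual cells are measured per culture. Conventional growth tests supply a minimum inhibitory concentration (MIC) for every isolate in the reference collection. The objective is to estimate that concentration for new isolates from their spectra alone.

The primary analysis will classify individual cells and combine their verdicts. In E. coli near the MIC, some antibiotics drive cells in opposite directions along one Raman signature while other cells remain unchanged. If yeasts behave similarly, culture means will hide much of the response and overstate the preservative needed. A linear model would also be unable to assign both extremes to one class. The bacterial evidence is limited, and its extension to natamycin and yeast must be checked.

1. Spectra will be background-corrected, restricted to 650–1750 cm⁻¹ and normalised.
2. The untreated mean for the same isolate and day will be subtracted from each spectrum, including each untreated spectrum.
3. Principal component analysis will be applied to the training differences. Histograms of leading scores will show whether treated cells spread to both sides of the controls. Neither tail will be trimmed, and the responsive bands will be identified from the yeast data.
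4. Untreated cells of sensitive isolates will be labelled "no effect". All their cells at or above the MIC will be labelled "effect", although some may appear unaffected. Tolerant isolates and lower doses will be reserved for evaluation.
5. A support vector machine will be fitted to the complete difference spectra using the radial kernel exp(−γ‖d−d′‖²), where d and d′ are two cells' differences. Cost and γ will be selected within training folds.
6. Each culture will receive the majority label of its cells. The dose at which the majority becomes "effect" will estimate the MIC, with unstable votes anticipated immediately below it.
7. Treated and untreated cells will both be subsampled to find the smallest numbers that give stable decisions.

Validation will withhold entire days and isolates and use the growth tests as the reference. Tolerant isolates should vote "no effect" below their own MICs. A linear model of culture means will be evaluated on identical folds, and may be adopted if responses run mainly one way and it performs equally well.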